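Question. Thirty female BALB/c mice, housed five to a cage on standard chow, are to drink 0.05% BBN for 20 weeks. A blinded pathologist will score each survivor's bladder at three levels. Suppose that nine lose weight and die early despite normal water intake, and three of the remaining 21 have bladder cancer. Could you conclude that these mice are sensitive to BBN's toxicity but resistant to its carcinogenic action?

Model answer. The claim concerns whole animals, whereas the evidence comes from a single tissue in survivors. An agent's usual target need not be its target in every host. If it strikes elsewhere, narrow sampling makes two errors at once: the disease seems rare, and the deaths it causes seem unrelated. Scoring only surviving bladders would thus understate cancer and overstate toxicity, so neither conclusion follows.

BALB/c females are in fact highly susceptible, but higher up the urinary tract, for reasons that remain unknown. With this dose and chow, about 85–90% of evaluable animals have urothelial carcinoma of the renal pelvis or ureter by 17–20 weeks, while bladder cancer stays uncommon. Invasive upper tract cancer is therefore the likeliest cause of the nine deaths, subject to necropsy. The supposed result shows only that few survivors have bladder cancer on this diet, and another diet could change the site.

A sound design would end near week 17 and section both renal pelves, both entire ureters and the bladder from all mice, early deaths included. Check that the mice losing weight have invasive tumors. Report each site separately, counting bilateral cases once, and bound the incidence by treating any unexamined deaths first as negative and then as positive.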